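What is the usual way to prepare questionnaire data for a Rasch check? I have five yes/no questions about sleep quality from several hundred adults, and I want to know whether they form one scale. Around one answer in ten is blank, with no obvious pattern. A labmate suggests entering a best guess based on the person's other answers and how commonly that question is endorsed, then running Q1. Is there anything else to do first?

Skip the guessing. Real respondents sometimes give the less likely answer, but best guesses never do. The filled data are therefore too orderly for the model, even when you fit it afresh. With only a tenth missing, purely by chance, Q1 can reject a true model several times as often as it should.

Choose software that accepts blanks and uses marginal maximum likelihood. For scalability H, use everyone who answered each pair of questions. False rejections should stay much closer to the advertised rate, and testing the complete respondents separately gives a second opinion on fit.

Should you later need filled values, toss a weighted coin with P(yes) = 1/(1 + exp(δ − θ)), using the question's difficulty δ and the person's level θ. Restrict this to people who answered over half the questions, and publish the difficulties from the unfilled data.

This has been examined in few settings. To see how your code behaves, simulate Rasch answers, hide a tenth, and compare how often Q1 rejects before and after.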